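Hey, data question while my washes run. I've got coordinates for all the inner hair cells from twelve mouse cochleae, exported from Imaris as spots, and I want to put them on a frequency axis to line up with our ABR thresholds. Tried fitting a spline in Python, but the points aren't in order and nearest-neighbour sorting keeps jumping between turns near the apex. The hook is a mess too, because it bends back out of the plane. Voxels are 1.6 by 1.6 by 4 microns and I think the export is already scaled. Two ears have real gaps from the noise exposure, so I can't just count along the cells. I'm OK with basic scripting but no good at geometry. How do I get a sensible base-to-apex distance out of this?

Skip automatic sorting and draw a guide. In Imaris, click 30 to 50 measurement points in order along the row from basal tip to apex, adding extras around the hook and following the organ of Corti through gaps.

Fit those in 3D with scipy's splprep, sample 10,000 positions and cumulatively sum the distances between them. Use cKDTree to give each cell its nearest sample's distance, then colour cells by distance to spot jumps. Expect roughly 5 to 6 mm overall. If it's far off, check the scaling.

With d as percent distance from the base, the Müller 2005 CBA/J map gives kHz = 10**((156.5 - d)/82.5). Trace to the anatomical ends even where cells are missing, or your frequencies will shift.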